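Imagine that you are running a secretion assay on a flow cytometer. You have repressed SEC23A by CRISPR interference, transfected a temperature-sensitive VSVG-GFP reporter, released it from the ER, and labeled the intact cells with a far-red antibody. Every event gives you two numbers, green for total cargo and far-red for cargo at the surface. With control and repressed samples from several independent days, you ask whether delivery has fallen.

Your instinct will be to draw a tight gate around the main green population. But think about which cells that selects. They make modest amounts of cargo, which SEC23B can probably export alone. The cells most likely to run out of capacity are in the bright tail you just excluded. A single median for the whole tube buries them too.

So take all live, single, GFP-positive cells, keep both signals on scale, and draw three green gates. Put the brightest fifth of the control in the top gate, divide the rest in two, and copy those gates to every sample from that day. For each event, divide far-red by green after subtracting background. Within each gate, divide the repressed median by the control median. One minus that ratio is your fractional inhibition.

Show all three gates, having chosen the top one beforehand as your main comparison. You might lose a tenth of transport in the lower gates and nearer a third at the top. Those figures have limited support, so plot transport against green intensity and see whether your curves diverge.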